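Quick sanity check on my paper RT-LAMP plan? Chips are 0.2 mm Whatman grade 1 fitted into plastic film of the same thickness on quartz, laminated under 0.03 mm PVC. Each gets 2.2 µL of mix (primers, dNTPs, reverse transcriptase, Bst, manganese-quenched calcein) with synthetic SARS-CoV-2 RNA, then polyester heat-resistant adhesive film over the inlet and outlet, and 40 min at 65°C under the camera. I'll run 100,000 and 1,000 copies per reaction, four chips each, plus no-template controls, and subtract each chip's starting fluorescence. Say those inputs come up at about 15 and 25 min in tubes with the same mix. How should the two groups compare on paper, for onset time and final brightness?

Your RNA wicks into the paper, waits briefly while you seal it, and reaches temperature within a minute or so of heating. It then needs to stay wet, so evaporation is worth sizing up. An open 2.2 µL would dry in minutes, but yours is enclosed by quartz and film with almost no headspace. Permeation through the PVC should cost roughly a tenth of the volume or less, too little to stop amplification. A failed seal would show as a drying front on an individual chip.

Some RNA and enzyme may also stick to cellulose. That could delay both groups, but even losing nine-tenths of the template would leave 100 copies and preserve the hundredfold difference. Once amplification takes off, pyrophosphate strips manganese from calcein, and brightness levels off at a ceiling set by the reagents.

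I'd expect the 100,000-copy chips to come up first, at roughly 15–20 minutes, and the 1,000-copy chips about ten minutes later, with both reaching similar final brightness and the controls staying dark. Onset is your measure of input. If the low-input curves are still rising at 40 minutes, they will look somewhat dimmer simply because they haven't finished.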